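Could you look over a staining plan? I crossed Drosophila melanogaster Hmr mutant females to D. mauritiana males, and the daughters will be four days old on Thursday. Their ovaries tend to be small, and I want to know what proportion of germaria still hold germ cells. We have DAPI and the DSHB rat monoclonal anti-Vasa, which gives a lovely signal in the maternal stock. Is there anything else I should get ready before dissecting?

Get an anti-Vasa that stains germaria of both parental species, and use it for your counts. Your monoclonal recognizes melanogaster Vasa but misses that of D. simulans, a close relative of mauritiana. In melanogaster/simulans daughters, only the simulans protein is detectable from the germarium through stage 3, so this antibody can make occupied germaria look empty. The evidence for that delay is limited, and your species pair needs its own check.

First, try a rabbit polyclonal and the monoclonal on ovaries from each parent species. Keep the polyclonal only if it labels germaria in both. Next, co-stain the hybrids, setting exposure on their germaria because the signal may be weak. The fraction of polyclonal-positive germaria that lack monoclonal signal estimates how often your original plan would have missed germ cells. A bright maternal control cannot tell you that.

Confirm apparently empty germaria with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. Then report occupied germaria over all germaria scored, naming the antibody and explaining how you chose the ovaries.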